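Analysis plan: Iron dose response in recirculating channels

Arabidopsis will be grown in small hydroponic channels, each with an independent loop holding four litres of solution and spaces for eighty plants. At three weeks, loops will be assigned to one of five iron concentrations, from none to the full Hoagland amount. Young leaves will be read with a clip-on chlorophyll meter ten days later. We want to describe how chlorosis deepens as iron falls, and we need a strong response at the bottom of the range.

Most people would fill all eighty spaces, expecting more data and faster removal of residual iron. That leaves 50 ml per plant and is likely to flatten the curve. Iron shortage induces IRT1, which also carries manganese and zinc, and NRAMP1, which carries manganese. These metals appear to intensify yellowing, so plants competing for them stay greener. We will proceed as follows.

1. We will calculate each metal's allowance per plant as concentration × total loop volume ÷ plant number. Circulation adds nothing to that allowance.
2. We will pilot ten, twenty and forty plants per loop, with and without iron, and choose by measured chlorophyll. Our default is ten, which provides 400 ml each.
3. Every iron dose will have the same volume per plant. Replication will come from additional loops.
4. Only iron will vary. Manganese and zinc will remain at normal Hoagland levels, and sulphate will remain sufficient, because sulphur shortage can dampen both the uptake response and chlorosis.
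5. All loops will be renewed together. We will not withhold changes to exhaust iron, since other metals may fall too and the influence of renewal is untested.
6. We will read leaves formed during treatment and calibrate the meter against discs extracted in pure acetone in the dark. Total chlorophyll in µg/ml equals 7.05 × A661.6 + 18.09 × A644.8, using absorbances at those wavelengths in nanometres. Multiplying by extract volume and dividing by disc area gives chlorophyll per area.
7. We will fit loop means against iron concentration, with full-iron loops as the reference.
8. If iron-free plants yellow weakly, we will verify density and assay leaf manganese, zinc and iron before blaming the pumps or tubing. Greener tissue need not hold more iron.

Support for this layout is limited to one accession under short days and does not extend above 400 ml per plant. Other consequences of crowding may contribute. We will report the curve with its planting density and will not extend it to soil or grasses.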